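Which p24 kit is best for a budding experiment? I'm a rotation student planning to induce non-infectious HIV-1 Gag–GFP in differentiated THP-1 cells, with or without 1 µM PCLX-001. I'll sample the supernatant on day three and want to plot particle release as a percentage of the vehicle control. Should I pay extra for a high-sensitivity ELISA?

Save your money, because sensitivity won't help. ELISA detects soluble p24 as well as particles, and with your treatment the supernatant signal goes up about threefold while particle release drops below detection. Your graph would point the wrong way.

Clear the supernatant (3,000 g, 10 minutes), then pellet through 20% sucrose (SW 55 Ti, 35,000 rpm, 1 hour, 4°C). Resuspend in 100 µl and blot 30 µl for Gag. Check recovery using a treated sample spiked with 4 ml of vehicle supernatant. Plot pelleted Gag relative to vehicle, marking empty lanes as below detection.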